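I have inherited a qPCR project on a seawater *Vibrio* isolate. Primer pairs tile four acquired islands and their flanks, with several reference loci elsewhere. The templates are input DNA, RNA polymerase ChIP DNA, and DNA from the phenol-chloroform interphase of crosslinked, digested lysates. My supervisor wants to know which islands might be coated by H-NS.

These numbers arise from how complexes partition during extraction, so bound DNA can come out depleted, even by qPCR. In *V. cholerae*, AT-rich islands overlapping H-NS often do, whereas enriched domains tend to be GC-richer and metabolic. Accepting only enrichment could discard my best candidates.

I will calculate log2(interphase/input), normalize to the references, and flag runs of adjacent amplicons in either direction. Depletion must be present without polymerase subtraction, which can create false dips, and polymerase occupancy must be low. Naming H-NS as the cause will still take ChIP or a deletion.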